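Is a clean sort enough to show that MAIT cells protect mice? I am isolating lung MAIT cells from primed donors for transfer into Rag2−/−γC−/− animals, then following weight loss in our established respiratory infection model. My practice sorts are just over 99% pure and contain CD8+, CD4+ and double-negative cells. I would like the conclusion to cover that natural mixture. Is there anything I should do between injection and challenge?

Yes, give a short course of anti-CD4 plus anti-CD8. Otherwise, the few conventional T cells that pass your sort can reach around a tenth of the graft in a fortnight and could contribute to protection.

It sounds as though this would destroy two of your three subsets. However, expressing a depleting antibody's target does not necessarily predict lasting loss in a population that goes on to expand. After brief early dosing, conventional T cells become undetectable, but eventual MAIT frequency changes little, and the subsets remain in roughly wild-type proportions. Regrowth, lower sensitivity and altered coreceptor expression are all untested explanations.

1. Collect donor lungs seven days after bacterial priming.
2. Sort live CD45+ CD3+ MR1–5-OP-RU tetramer+ cells and save their subset profile.
3. Inject 10^5 cells intravenously per host.
4. Give 0.1 mg of each antibody intraperitoneally on day 2. Repeat on day 5 or 6, then stop.
5. Challenge no sooner than two weeks after transfer, and analyse all three subsets.
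6. Include hosts that get both antibodies but no cells, so that an antibody effect cannot pass for protection by MAIT cells.

Before the main experiment, run a pilot with treated and untreated recipients. Look for loss of tetramer-negative T cells, and compare both groups' subsets with your saved profile. Obtain absolute counts too, since removing contaminants raises the MAIT percentage without adding a single cell. If CD4 or CD8 staining is absent, check whether leftover antibody is blocking your stain before concluding that the cells have gone.

The evidence for subset preservation is descriptive and limited to lung cells, so a temporary dip or small shift remains possible. Validate again if you raise the dose, keep dosing, sample earlier, switch clones or tissues, or use hosts with their own lymphocytes.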